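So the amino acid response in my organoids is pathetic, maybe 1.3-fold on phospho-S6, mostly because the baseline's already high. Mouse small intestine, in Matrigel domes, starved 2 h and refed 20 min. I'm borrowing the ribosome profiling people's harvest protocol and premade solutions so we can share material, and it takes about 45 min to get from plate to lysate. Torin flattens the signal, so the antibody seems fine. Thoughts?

Check those borrowed solutions for cycloheximide. Ribosome profiling buffers commonly contain 100 µg/mL, and some protocols pretreat the culture too. Blocking translation raises intracellular amino acids and may deplete mTORC1 inhibitors such as REDD1 and NPRL2, so it can reactivate mTORC1 in your starved sample, especially during any warm step. Torin would still flatten that signal.

Here is what I'd change, in order:

1. Give the signaling samples their own quick, drug-free harvest. Even without cycloheximide, 45 minutes lets starved and refed samples drift together. Rinse sister wells with ice-cold PBS, lyse directly in cold RIPA with protease and phosphatase inhibitors, and spin out the debris. Matrigel distorts protein assays, so seed equally and normalize to total S6.

2. Make the starvation more complete. Domes hold on to medium, and Advanced DMEM/F12 or conditioned medium will bring amino acids back in. Use small domes of 10 to 20 µL and give them three 5-minute washes in warm amino acid-free medium.

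3. Lower the growth factor input. EGF and the insulin in B27, N2 and Advanced DMEM/F12 all support S6 phosphorylation. Try omitting them during starvation, but keep them matched between starved and refed wells. If the refed signal collapses too, restore insulin to both.

4. Blot for phospho-S6K T389, which falls faster than phospho-S6. For S6 itself, use S240/244, since RSK also phosphorylates S235/236.

The quickest test is one plate of starved and refed pairs, harvested three ways: by direct lysis, by the borrowed protocol, and by that protocol without cycloheximide. Add a Torin well to define the floor. If omitting the drug restores the response, that was it, whereas improvement only with direct lysis points to the delay. If all three baselines stay high, move on to the washes and growth factors.

As a fallback, release the organoids from Matrigel beforehand, let them recover in warm medium, then starve and refeed in suspension, where harvesting takes one brief spin.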